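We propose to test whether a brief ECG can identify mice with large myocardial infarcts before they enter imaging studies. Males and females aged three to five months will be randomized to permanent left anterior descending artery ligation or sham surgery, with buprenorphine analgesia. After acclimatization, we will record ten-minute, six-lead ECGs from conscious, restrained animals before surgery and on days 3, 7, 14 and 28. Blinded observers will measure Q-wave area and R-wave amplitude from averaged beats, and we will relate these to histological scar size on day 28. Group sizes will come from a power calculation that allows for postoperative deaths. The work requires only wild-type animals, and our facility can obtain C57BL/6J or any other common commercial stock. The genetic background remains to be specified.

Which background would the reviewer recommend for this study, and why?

The proposal validates an early ECG against a scar measured on day 28, so an animal contributes to the main comparison only if it survives four weeks. The survivors must therefore include the large infarcts that the test is meant to identify.

C57BL/6J is the customary choice, but it puts that requirement at risk. After permanent ligation, males of this strain are prone to ventricular rupture, mostly between days three and seven, and large transmural infarcts carry the greatest danger. Mice with the most informative early ECGs could thus die before yielding a scar measurement. Allowing for deaths in the power calculation restores numbers without removing this selection. Because females rupture less often, the loss could also create an apparent sex difference in ECG performance. The main attraction of C57BL/6J, its compatibility with engineered lines, does not apply to a study needing only wild-type animals.

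Among the alternatives, 129 strains are also highly susceptible to rupture. Outbred stocks would add variation in heart size and body shape that could blur voltage measurements, while differences in coronary anatomy and ligature position should already provide a range of infarct sizes within an inbred strain. FVB/N is a reasonable candidate, although aggression in males complicates housing. BALB/c mice tend to survive the rupture period while still developing substantial, thinned scars, which suits this endpoint.

BALB/c does have possible drawbacks. Its stress reactivity could disturb conscious recordings, but acclimatization, beat averaging and preoperative baselines should contain that problem. It can also develop spontaneous epicardial calcification. This mainly affects the right ventricular surface, should be distinguishable from a left ventricular infarct, and will be represented in the shams. Neither drawback seems as serious as selectively losing the target animals.

I recommend BALB/c for both sexes. I am confident that resistance to rupture should govern the choice, and moderately confident that this is the best stock in the applicants' hands. Animals that die early should undergo necropsy and be reported with their last ECG, so that any remaining selection is visible. The resulting thresholds should be revalidated before use on another background.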